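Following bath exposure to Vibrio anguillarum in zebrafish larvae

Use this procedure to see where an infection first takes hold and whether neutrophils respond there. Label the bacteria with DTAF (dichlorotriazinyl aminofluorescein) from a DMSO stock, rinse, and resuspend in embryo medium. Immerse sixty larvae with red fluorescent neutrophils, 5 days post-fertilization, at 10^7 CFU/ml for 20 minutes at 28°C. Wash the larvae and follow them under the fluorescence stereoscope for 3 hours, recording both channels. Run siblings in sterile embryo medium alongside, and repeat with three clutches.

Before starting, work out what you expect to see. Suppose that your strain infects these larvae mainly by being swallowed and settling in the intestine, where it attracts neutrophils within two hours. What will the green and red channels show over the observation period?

DTAF couples to surface amines, so heavy labelling could impair flagella or adhesins, and the DMSO and low-salt embryo medium add some stress. Dead bacteria would still glow and be swallowed. However, mild surface labelling generally leaves bacteria viable, rinsing removes the solvent, and it would take a large loss from 10^7 CFU/ml to abolish the exposure. Use the suspension promptly, and compare motility and plate counts with unlabelled cells.

Residual dye could stain the larvae themselves, but rinsing and hydrolysis should leave little that is reactive. Larvae bathed in the last rinse would reveal any carryover, while your untreated siblings show yolk and gut autofluorescence.

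The label could also fade through bacterial division or acid quenching. Three hours allows only a few divisions, with the dye shared among daughters in the same region, and zebrafish have no acidic stomach. Neither effect should erase the luminal signal.

I would expect green fluorescence in the intestinal bulb soon after washing, perhaps also around the mouth and pharynx, then persisting in the gut and extending posteriorly. Red neutrophils should gather around the intestine by about two hours, exceeding the resident numbers in controls. The green marks where the inoculum went, so its brightness will not measure bacterial growth.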